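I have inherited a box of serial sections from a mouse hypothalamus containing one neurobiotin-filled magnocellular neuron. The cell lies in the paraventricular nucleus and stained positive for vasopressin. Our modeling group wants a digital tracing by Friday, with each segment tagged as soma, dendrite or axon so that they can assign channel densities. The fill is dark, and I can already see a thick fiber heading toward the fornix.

That fiber may have company. Rat vasopressin cells can send several axon-like processes from the soma and proximal dendrites, so tagging everything else as dendrite could corrupt the model. The evidence is slim, and I must check in this mouse. I'll list every origin and trace each process to its end before tagging it, judging by route, caliber and branching, since beads alone prove little. Independent axon-like processes, collaterals and ambiguous beaded twigs get separate tallies. Wherever label vanishes at a myelinated tract, I'll search farther along it and in its targets, marking any link as inferred.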